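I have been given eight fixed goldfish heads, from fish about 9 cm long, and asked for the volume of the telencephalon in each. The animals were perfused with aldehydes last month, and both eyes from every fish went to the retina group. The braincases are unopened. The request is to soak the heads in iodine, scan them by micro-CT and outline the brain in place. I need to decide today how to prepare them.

Is there anything to dissect first? Iodine causes trouble in a whole fish head because the lenses take up enough to harden the X-ray beam, which can falsely darken nearby brain. That is the reason for extracting them before staining. These heads have no eyes, however, so the lenses are already gone and cannot cast any bands.

I will stain them as requested, with the skulls closed. Each goes into 50 mL of stirred aqueous 1% iodine and 2% potassium iodide (w/v), changed daily, and should be ready in roughly four days.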